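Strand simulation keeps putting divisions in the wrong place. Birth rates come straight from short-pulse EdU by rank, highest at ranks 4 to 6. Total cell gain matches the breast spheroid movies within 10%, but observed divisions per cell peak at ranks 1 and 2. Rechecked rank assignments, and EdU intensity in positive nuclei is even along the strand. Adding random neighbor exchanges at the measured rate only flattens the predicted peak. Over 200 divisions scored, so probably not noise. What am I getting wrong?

You're most likely treating the rank where a cell replicates as the rank where it divides. EdU marks S phase, and mitosis follows hours later. In 3D strands, cells can drift tipward during G2, so labeling peaks at ranks 4 to 6 and divisions at 1 and 2, with total gain unchanged. Random exchanges can't reproduce that, because they spread the peak without giving those cells a direction.

This drift may not occur in every line, so test it in your existing movies by tracing divisions from all ranks back 4 to 10 hours. Average signed velocity relative to the tip over around a hundred tracks, since random motion dominates single cells. Compare those cells' rank changes with those of neighbors that didn't divide. If they advance preferentially in the last few hours, give the model explicit G1, S, G2 and M states, fit S entry to the EdU profile, and place births wherever the cell is when it finishes mitosis. Take the G2 exchange bias from the tracks, keeping division positions as your test of whether the drift is large enough.

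If the tip dividers were there all along, check phase durations, since EdU fraction is roughly division rate times S phase length. Even intensity argues against large differences, but only loosely, so measure it with EdU then BrdU two hours apart. Also check whether labeled followers stall in G2.

If tracking is ambiguous, pulse EdU and fix after 0, 4, 8 and 12 hours, adding phospho-histone H3 and cyclin B1 to identify M and G2. Forward sorting predicts a G2/S ratio rising toward the tip and label shifting tipward, with labeled mitoses at ranks 1 and 2.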